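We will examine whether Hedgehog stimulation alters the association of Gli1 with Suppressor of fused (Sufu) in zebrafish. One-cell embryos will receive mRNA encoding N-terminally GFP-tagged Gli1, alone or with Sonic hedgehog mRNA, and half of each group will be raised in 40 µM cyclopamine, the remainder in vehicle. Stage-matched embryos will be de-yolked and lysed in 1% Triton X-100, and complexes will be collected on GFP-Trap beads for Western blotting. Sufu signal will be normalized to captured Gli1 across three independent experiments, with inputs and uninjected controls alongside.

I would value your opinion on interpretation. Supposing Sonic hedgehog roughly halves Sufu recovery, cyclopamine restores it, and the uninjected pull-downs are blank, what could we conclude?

If this result proved misleading despite clean controls, the likeliest blind spot would be lysis. Triton can leave chromatin-bound Gli1 in the pellet, and complexes can dissociate or re-form during capture. However, losing nuclear, Sufu-free Gli1 would tend to conceal a Hedgehog-induced decrease, and reassociation would tend to erase it. Neither readily creates a twofold fall that cyclopamine reverses, although both could distort its size.

The denominator also matters. If Hedgehog doubled GFP-Gli1 while Sufu was limiting, the ratio could halve without any complex coming apart. That would require a roughly twofold rise in bait or a comparable fall in Sufu, which the planned inputs should reveal. Competition from newly induced endogenous Gli1 is less visible, but it would have to rival an overexpressed bait that already activates Hedgehog targets, making it an unlikely main explanation.

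Provided input levels are comparable, the result supports the conclusion that Sonic hedgehog reduces the association of Sufu with GFP-Gli1 through Smoothened. The cyclopamine rescue argues against an effect of simply injecting extra mRNA, and the blank pull-downs exclude appreciable Sufu binding to the beads. This fits the model in which signalling releases Gli1 from Sufu. The halving describes recoverable complexes averaged across the embryo, and does not itself establish direct binding, altered affinity or the fraction of endogenous Gli1 released.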